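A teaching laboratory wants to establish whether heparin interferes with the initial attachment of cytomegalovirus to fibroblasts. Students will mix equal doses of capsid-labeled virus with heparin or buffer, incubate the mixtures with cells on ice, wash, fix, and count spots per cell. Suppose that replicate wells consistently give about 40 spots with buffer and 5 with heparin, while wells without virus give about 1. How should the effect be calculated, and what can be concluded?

Begin with what produces a spot. Let V be the number of particles offered per cell, p the probability that one attaches in the cold and survives washing, and d the probability that it is detected. With a background of b spots, the expected count is C = Vpd + b.

Subtracting the background leaves C − b = Vpd. Both groups receive the same dose and are imaged alike, so V and d cancel when one is divided by the other:

Relative attachment = (treated count − b) / (control count − b).

This ratio describes attachment on ice. Trouble arises when it is close to one and is taken to exclude an attachment effect at body temperature. The decoy PDGFR-alpha-Fc, for example, halves the cytomegalovirus particles fibroblasts retain at 37°C, although sparse, unmatched evidence suggests normal cold binding. An unchanged cold count calls for a matched warm comparison before the block is assigned wholly to later steps.

In this exercise, the cold count is itself much lower. The supposed values give (5 − 1) / (40 − 1), or about 0.1. Since the cells are fixed without ever being warmed, entry and subsequent degradation cannot account for the missing particles. The reduction lies in p, which is precisely the quantity the class is asking about. Whatever else warm cells might reveal, they could not undo that finding, and nobody is claiming that later steps are spared.

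The usual procedure therefore suffices. Keep virus dose, incubation time, washes and imaging settings equal. Average the spots per cell within each well, subtract the mean of the virus-free wells, and divide treated by control. Use the replicate wells to describe variation, and subtract the ratio from one to obtain the fractional inhibition. With these hypothetical counts, conclude that heparin impairs initial attachment, reducing binding on ice by about 90%.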